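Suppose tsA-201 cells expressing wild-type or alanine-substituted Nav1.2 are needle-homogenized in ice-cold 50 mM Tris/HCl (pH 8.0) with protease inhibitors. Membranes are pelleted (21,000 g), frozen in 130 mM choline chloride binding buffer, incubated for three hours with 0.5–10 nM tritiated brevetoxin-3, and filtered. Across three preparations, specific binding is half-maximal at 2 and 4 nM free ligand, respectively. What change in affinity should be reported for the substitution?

Let's start with what half-maximal binding tells us. For one class of sites at equilibrium, the free concentration giving half-maximal specific binding is the Kd. We have free concentrations, so ligand depletion is already accounted for, and three hours is a reasonable equilibration time at nanomolar affinity.

Could the hypotonic Tris damage a fragile mutant? Osmotic shock ruptures cells, which is its job here, but leaves channels in their bilayer. If we did lose some, we would lower Bmax without moving the midpoint. To mislead us, the treatment would have to leave much of the mutant still binding, but with altered affinity, and we have no reason to expect that.

Do we get close enough to saturation? At 10 nM, we reach 10/12, or 83%, occupancy for wild type and 10/14, or 71%, for the mutant. We therefore need fitted plateaus, and the mutant estimate will be somewhat less precise, but both midpoints are well bracketed.

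So we report an approximately twofold reduction in brevetoxin-3 affinity, with Kd rising from 2 to 4 nM, alongside the uncertainty across preparations. That corresponds to roughly 0.4 kcal/mol of binding energy, a modest effect that leaves high-affinity binding intact.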